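A chamber at 38.5 °C holds a common laboratory mouse strain at a steady fever temperature. Put in a strain called C58/J and it overheats, although it is cooler at rest. Its hyperactivity may add heat, but that is untested. The setting looks like a fact about the chamber, when it really contains the biology of the mice used to choose it.

Now come outdoors.

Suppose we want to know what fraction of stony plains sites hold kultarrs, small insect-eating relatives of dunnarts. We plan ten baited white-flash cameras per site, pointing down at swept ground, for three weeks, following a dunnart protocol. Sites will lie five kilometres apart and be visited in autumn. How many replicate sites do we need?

Before counting sites, ask whose behaviour set those three weeks. An inherited setting predicts that the new animal will respond like the old one. The protocol is our chamber dial, and the kultarr our unfamiliar strain. But an overheating mouse shows on a thermometer, whereas a missed kultarr looks just like an empty site. More replicates could simply make an underestimate more precise.

For kultarrs this is only a suspicion. Such cameras can, however, detect Julia Creek dunnarts about a tenth as often per night as box traps, while readily recording other small mammals. Results vary among researchers, and for some dunnarts cameras win.

So check where kultarrs are known to live. Alternate cameras and live traps there, taking camera bait away during trapping. Divide independent kultarr detections by working trap-nights to get p, giving no credit for other species. Then calculate 1 − (1 − p)^210, the chance that our planned camera effort finds them at an occupied site. If it is low, add nights or change method, and only then decide how many sites you can afford.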